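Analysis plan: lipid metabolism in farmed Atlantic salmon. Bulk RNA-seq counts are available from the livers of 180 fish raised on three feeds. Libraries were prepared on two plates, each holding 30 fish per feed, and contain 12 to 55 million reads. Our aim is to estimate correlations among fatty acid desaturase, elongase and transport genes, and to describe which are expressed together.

Test each normalized gene for dependence on library size, and correct gene-wise if it is present, before interpreting any correlation. Many genes' counts are not proportional to library size, so a single scaling factor leaves trends that can create or hide co-expression, even within a plate or beneath a clean PCA.

1. Compute L, the log total of each fish's filtered raw counts.
2. Calculate every scaled gene's Spearman correlation with L, inspecting both tails. Without dependence, about 95% should fall within ±2/√n, here ±0.15.
3. For each pair of interest, A and B, plot both against L and compare rAB with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If dependence is negligible, retain ordinary scaling. Otherwise, apply RUV-III as follows.
4. Treat each feed as a roughly homogeneous group. Within each feed and plate having at least 12 usable samples, average the three largest libraries and, separately, the three smallest. These two pseudo-samples form a replicate set. Build similar sets across plates within each feed.
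5. Select negative controls that reflect technical variation but little biology, starting with housekeeping genes.
6. Working with log raw counts, subtract each set's mean from its pseudo-samples. The top k right singular vectors of this pseudo-sample-by-gene matrix become the rows of α.
7. Let Y be the fish-by-gene log counts, Yc its centred control columns, and αc the control columns of α. Estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹, and correlate genes in Y − Wα.
8. Repeat step 2, choosing the smallest k that removes the dependence while preserving feed differences and known co-expression.
9. Confirm key pairs by qPCR, and examine cell composition separately.

If groups cannot be formed, regress each gene on L and correlate the residuals. RUV-III has not been shown to outperform this fallback. Either can erase biology confounded with library size, so check whether L differs by feed.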